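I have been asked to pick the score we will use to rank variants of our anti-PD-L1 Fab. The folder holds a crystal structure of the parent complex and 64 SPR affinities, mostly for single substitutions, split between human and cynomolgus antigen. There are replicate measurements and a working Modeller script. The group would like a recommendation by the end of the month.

I could run the script and compare scores, but that would only tell me which score suits Modeller structures. FoldX might correlate twice as well on another builder's output. Won't the crystal template and cleanup protect me? I can't count on it. Minimization stays near the starting structure, repair doesn't touch the backbone, and a mistake present in every model remains in the mean. So my main job is to vary the builder.

First I'll lock away some variants for a final test. For the parent and every variant, I'll make about 20 models in Modeller and 20 in Rosetta, from the same template and with the same minimization afterward.

Both sets get FoldX, a statistical potential and MM-GBSA, each with its own preparation. I'll average within each variant and correlate with ΔG = RT ln Kd.

Are 20 enough? I'll plot correlation against the number averaged, bootstrap the models for error bars, and build more if it is still climbing. Pairwise heavy-atom RMSD will show whether one builder samples more narrowly, though that wouldn't prove the cause of any gap.

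I need to inspect human and cynomolgus results separately before combining them. A builder can introduce an offset between antigens large enough to flip the pooled correlation.

I also need a ceiling. I'll take the error in ΔG from our replicates, add independent Gaussian noise of that size to two copies of the measurements, correlate them, and repeat many times.

Then I'll compare builder and score pairs by bootstrapping over variants, and try the winner on the locked set. The case for Rosetta rests on one antibody, so ours may behave differently.

My recommendation will name a pair, ahead of any costly simulation or weight refitting. I'll advise testing a broad panel, because single predictions will often miss, and flag that variants which change binding orientation may need docking.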